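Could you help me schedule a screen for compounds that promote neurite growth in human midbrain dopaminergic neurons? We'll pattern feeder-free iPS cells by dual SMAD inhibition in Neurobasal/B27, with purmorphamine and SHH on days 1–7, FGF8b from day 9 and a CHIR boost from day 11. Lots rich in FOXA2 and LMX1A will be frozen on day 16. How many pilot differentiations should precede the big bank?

The number depends on what the pilots can reveal, and yours are judged on features that cells acquire before they're fully specified. A checkpoint upstream of a failure will pass however often you repeat it. Parasitologists meet this when a gene restored to Leishmania makes RNA inside the sand fly but, inexplicably, no detectable protein there.

Your FOXA2 and LMX1A counts could similarly look excellent in every lot while EN1 stays low. You would overestimate the bank's midbrain content and might run the whole screen on a different population from the one intended.

Widespread FOXA2 doesn't show that Hedgehog stimulation can stop. Keeping purmorphamine through patterning can substantially raise the EN1-positive fraction with no change in FOXA2, LMX1A or OTX2 percentages. This has had little replication and has no established explanation, so use your pilots to test it.

Book at least three independent differentiations. Split each between day-7 withdrawal and 2 µM purmorphamine on days 1–16, with identical SHH, other factors and harvest day. Count EN1/LMX1A double-positive cells over total nuclei, confirm FOXA2 and OTX2 co-expression, and make the bank with whichever schedule consistently scores higher.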